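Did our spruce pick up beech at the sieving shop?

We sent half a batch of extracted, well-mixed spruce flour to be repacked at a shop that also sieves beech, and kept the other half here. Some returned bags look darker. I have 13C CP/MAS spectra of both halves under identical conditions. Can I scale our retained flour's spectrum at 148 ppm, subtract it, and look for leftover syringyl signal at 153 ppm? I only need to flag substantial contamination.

Softwood guaiacyl lignin has its own shoulder near 153 ppm, where syringyl units appear. Hardwood guaiacyl probably does not match it, so subtracting softwood from hardwood can halve syringyl/guaiacyl ratios, and constrained peak fitting is preferable there.

Your reference is the very spruce in those bags, so its shoulder should cancel. Go ahead and subtract. Clean flour will leave noise, while substantial beech will leave a positive 153 ppm peak.

Experience with this spectral region is mixed across labs, so check your detection limit by adding weighed beech to some retained flour.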